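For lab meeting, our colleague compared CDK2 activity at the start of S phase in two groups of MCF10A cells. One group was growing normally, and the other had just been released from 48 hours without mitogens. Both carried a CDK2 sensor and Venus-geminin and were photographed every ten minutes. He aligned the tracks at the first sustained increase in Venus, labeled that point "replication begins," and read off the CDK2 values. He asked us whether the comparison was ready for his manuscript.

Most people would align on the Venus increase, as he did, because it is a good approximation to replication onset in growing cells. The event it actually reports is APC/C-Cdh1 inactivation. MCF10A cells in their first cycle after starvation need about an hour more to show detectable EdU incorporation. He is therefore probably reading CDK2 at the start of synthesis in one group and an hour beforehand in the other. Replication stress may explain the wait, although that is unproven.

Each group needs its own alignment. He should begin by fitting F(t) = a + b·t + c·max(0, t − t0) near the start of each sustained Venus increase. The same procedure must supply t0 in both the calibration and the main experiment, because the measured lag depends on how onset is detected.

Next, he should film both conditions side by side, label with EdU for 10–15 minutes while many cells are entering S phase, and fix without a chase. After pairing each nucleus with its track, he should bin by time between t0 and fixation. Twenty-minute bins holding more than 50 cells would suit. For each condition, the lag d is the time at which median EdU moves above the reporter-low G1 median and remains there.

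He can then read CDK2 at t0 + d and give entry times after release as t0 + d − release time. The growing cells should yield d near zero, and independent repeats should agree. A log-scale plot of single-cell EdU will help expose early starters, though very slow synthesis may still go unseen. The offset aligns populations and cannot pinpoint each cell's start.

For a draft, he may assume one hour for the released group and disclose it. The figure is only lightly supported and should not be carried into later cycles. Any unshifted plot should be labeled "APC/C-Cdh1 inactivation."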